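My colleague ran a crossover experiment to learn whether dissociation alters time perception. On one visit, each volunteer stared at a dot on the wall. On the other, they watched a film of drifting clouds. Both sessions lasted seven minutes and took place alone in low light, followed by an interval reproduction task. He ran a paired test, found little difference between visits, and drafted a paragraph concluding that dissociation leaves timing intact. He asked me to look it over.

The conclusion depends on the cloud visit leaving people undissociated, and it probably did not. Quietly watching nature footage alone in a dim room is itself a mild induction, raising depersonalization/derealization (DPDR) in average and high dissociators. Using each person as their own control removes stable individual differences, but the paired test may still be comparing two detached states.

I would replace the film with a neutral factual article, keeping the room, lighting, and seven minutes unchanged, and counterbalance visit order. The instruction is, "Please read this article until I ask you to stop." Clouds can remain as a third visit.

He should collect trait dissociation on a separate day, then score DPDR and absorption separately at baseline, after each activity, and after a short, immediate timing task. He can then fit condition × time × trait, accounting for repeated measures.

Reading may still increase absorption, and the evidence favoring it is slim, so he should inspect that visit's own DPDR change across trait levels. For now, his draft should call the timing question unresolved.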